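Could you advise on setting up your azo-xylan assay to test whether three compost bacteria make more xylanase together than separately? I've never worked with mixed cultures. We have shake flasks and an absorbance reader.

Grow each strain alone and all three together, with three independent flasks each and a sterile control. Adding the three pairs shows which partners matter. Use 25 mL of medium containing 0.5% xylan and 0.1% yeast extract in 125 mL flasks, at 30 °C (or their usual temperature) and 180 rpm. Start every culture from washed cells at a total OD600 of 0.05, split equally among partners.

Sample at 24, 48 and 72 hours, since mixtures may peak at different times, and spin out the cells. Typically, you incubate 0.5 mL of buffered supernatant with 0.5 mL of azo-xylan for 10 minutes at 40 °C, add 2.5 mL of ethanol, centrifuge and read the released dye at 590 nm. Confirm these amounts against your insert. Include a xylanase standard curve and blanks with ethanol added before the sample, and dilute anything above the curve.

Compare activity per mL. Beating the average monoculture could just mean that the best producer took over. Beating the best shows a practical gain, while beating the sum of all three is stronger evidence that they boost each other. Also check that an equal blend of the three monoculture supernatants gives their average activity, because their enzymes may work better together without more being made.

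Avoid dividing by OD, which xylan particles and differing cell sizes distort. Instead, plate at harvest to check growth and, if the colonies differ, count each strain. Secreted activity can plateau with density, so multiplying these counts by monoculture activity per cell can invent interactions. If you later want to separate growth from secretion, check for a plateau by growing each strain alone to several densities, keeping starting xylan and harvest time fixed. Provided the blend was additive, summing those curves at the mixture's counts estimates what growth alone explains.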